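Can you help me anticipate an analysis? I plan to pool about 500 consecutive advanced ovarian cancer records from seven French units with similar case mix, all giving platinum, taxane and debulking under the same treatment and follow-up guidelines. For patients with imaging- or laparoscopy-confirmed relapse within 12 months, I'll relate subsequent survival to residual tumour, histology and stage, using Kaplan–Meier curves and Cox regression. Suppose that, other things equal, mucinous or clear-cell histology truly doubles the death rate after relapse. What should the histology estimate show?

The relevant comparison is between histologies among early relapsers, with survival timed from confirmed relapse. Because the assumed doubling applies after relapse, this analysis addresses it directly.

Pooling could mislead if units with poorer survival also contributed disproportionately many mucinous or clear-cell cases. Creating or erasing a twofold effect would require large differences in both respects. With similar case mix and shared treatment and follow-up guidelines, such differences are unlikely. Differing early-relapse rates alone would mainly change how many patients each unit contributes, and stratifying the Cox model by unit should barely move the estimate.

Precision matters more. As a rough estimate, 500 records might yield 100 to 150 early relapses, including 15 to 20 with these histologies. If most die during follow-up, the standard error of the log hazard ratio would be around 0.25 to 0.3.

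The histology estimate should therefore show a hazard ratio near 2 after adjustment for residual tumour and stage, with a wide 95% interval of roughly 1.1 to 3.5. The mucinous or clear-cell Kaplan–Meier curve should fall faster, with about half the median survival if hazards are fairly constant. Small numbers could leave the result short of significance, but pooling should not materially distort it.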